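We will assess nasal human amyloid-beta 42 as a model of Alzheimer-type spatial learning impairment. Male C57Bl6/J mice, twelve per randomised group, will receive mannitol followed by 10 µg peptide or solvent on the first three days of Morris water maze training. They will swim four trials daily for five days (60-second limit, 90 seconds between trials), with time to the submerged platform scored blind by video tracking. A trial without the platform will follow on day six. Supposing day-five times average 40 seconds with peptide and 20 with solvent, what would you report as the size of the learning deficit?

Let's imagine that we report a learning deficit and later find we were wrong, despite randomisation, blinding and a solvent control. Where could that happen? Time to the platform depends on both the route taken and the speed of travel, so sluggish mice could look like poor learners without any control failing.

Now we size that up. To turn 20 seconds into 40 over the same route, treated mice must swim at half speed or float for half the trial. That is a gross impairment. Our last dose comes two days before the measurement, and both groups receive mannitol and the same handling. A lingering halving of speed from 10 µg doses of peptide seems unlikely. A 10% slowing would add only about two seconds. We also already have the video tracks, so speed and path length can check this without another experiment. We expect similar speeds and longer paths with peptide.

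Next we consider the 60-second limit. With a mean of 40 seconds, some treated trials will probably time out, more often than control trials. That compresses the difference, so it cannot manufacture our deficit, but we should give the proportion of failed trials and avoid treating the latency ratio as a scale of learning ability.

We would report a 20-second longer mean escape latency on day five, 40 versus 20 seconds, or twice the control time, with its confidence interval. We would read that as impaired water maze acquisition and show the learning curves, path lengths and speeds alongside it. The day-six trial will tell us whether memory for the platform's location is also weaker, which would strengthen the specifically spatial interpretation.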